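One cut frees the end of a peptide, whereas an internal fragment takes two. This is probably why proteasomes, which sometimes splice fragments together, give a larger spliced share of products from short substrates, where ends count for more. Conclusions about whole proteins should therefore come from internal products.

A game that rewards partners for simultaneous button presses has a comparable weakness. Two people reacting at top speed often coincide without cooperating, so their wins must be checked against artificial pairings. The mechanisms differ, but each score is raised by circumstances that make the counted event cheap.

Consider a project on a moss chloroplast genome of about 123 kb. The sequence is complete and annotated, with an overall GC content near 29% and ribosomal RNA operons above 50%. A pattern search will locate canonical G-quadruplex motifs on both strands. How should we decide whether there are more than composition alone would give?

Here too, the event comes more cheaply in some parts of the material, and a reference that ignores this will make ordinary output seem remarkable. The ribosomal operons correspond to peptide ends or racing players, since chance motifs multiply steeply where guanine is plentiful. Spreading their guanines over the whole circle would lower the expectation and could suggest a preference for quadruplexes where none exists.

The distance over which sequence is randomized can decide such a test. In low-GC bacteria, apparent surpluses often belong to G-rich patches of a kilobase or longer, though the chloroplast needs its own check. Synthetic peptide ends are arbitrary and can be discarded, but these regions belong to the genome and should be reproduced in the null. Generate about 1,000 dinucleotide-preserving shuffles globally and another 1,000 within 1-kb windows, rejoined in order. Repeat at 200 bp, remembering that small windows may absorb real signal. Report raw counts, and judge enrichment by the 1-kb comparison.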